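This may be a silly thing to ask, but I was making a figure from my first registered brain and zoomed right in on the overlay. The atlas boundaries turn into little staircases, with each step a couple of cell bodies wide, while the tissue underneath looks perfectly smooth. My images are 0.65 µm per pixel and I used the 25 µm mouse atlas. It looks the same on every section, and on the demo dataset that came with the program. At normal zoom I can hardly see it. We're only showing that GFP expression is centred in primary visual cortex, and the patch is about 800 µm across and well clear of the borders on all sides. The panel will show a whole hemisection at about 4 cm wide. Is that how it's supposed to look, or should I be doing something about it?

Yes, that's how it's supposed to look. The atlas is made of 25 µm voxels, each assigned to one region, so its boundaries can only move in 25 µm steps. Each step spans about 38 of your image pixels, or a couple of cell bodies, just as you saw. The tissue looks smooth because it's sampled much more finely.

It doesn't affect your conclusion, since your patch is about 32 voxels across and well clear of the borders. With a hemisection printed 4 cm wide, each step will be about 0.2 mm, roughly the thickness of the outline itself. You can go ahead with the figure as it is.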